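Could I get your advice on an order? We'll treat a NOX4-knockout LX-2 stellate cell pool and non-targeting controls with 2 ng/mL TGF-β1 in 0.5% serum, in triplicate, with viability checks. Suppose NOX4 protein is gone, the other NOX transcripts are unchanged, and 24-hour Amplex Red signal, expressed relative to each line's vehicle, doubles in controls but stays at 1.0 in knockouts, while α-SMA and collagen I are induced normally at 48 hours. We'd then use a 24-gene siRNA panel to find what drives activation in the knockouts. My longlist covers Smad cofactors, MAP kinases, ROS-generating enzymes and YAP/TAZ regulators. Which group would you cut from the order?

The tempting cut is the ROS-generating enzymes, since the peroxide response disappears while activation carries on. That depends on how much a value of 1.0 says about oxidants inside your knockouts.

Residual NOX4 in an edited pool is a small concern here, because both the protein and the induced signal are gone. Cell loss in 0.5% serum could flatten the readout too, but your viability checks and normal α-SMA and collagen I induction argue against it. I would accept that NOX4 supplies the measured rise and is dispensable for those markers at this dose.

The normalisation is harder to dismiss. Dividing by each line's own vehicle erases any difference in baseline, so knockouts that had adapted by making more peroxide constantly would still read 1.0. Evidence for that adaptation in NOX4 knockouts is mixed across labs. Unchanged transcripts don't exclude that, since NOX1 and NOX2 are controlled largely by subunit assembly, and mitochondria need no NOX at all.

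Even matching baselines would leave a gap. Amplex Red with peroxidase detects the peroxide that escapes into the medium, after peroxiredoxins and other scavengers have taken their share. A local mitochondrial signal could support TGF-β signalling without measurably leaking out, and a burst in the first hour would be over long before your measurement. Your result therefore leaves open whether activation needs ROS, although it gives no positive evidence of a replacement source either.

I would keep the ROS enzymes and cut the MAP kinases, on practical grounds. ERK1/2 and JNK1/2 are redundant pairs, so single-gene knockdowns spend several slots on negatives you could not interpret, and those pathways are readily tested with inhibitors later. Smad cofactors and YAP/TAZ regulators remain strong candidates for ordinary NOX4-independent activation. Run the panel in the non-targeting cells as well, so that you can distinguish a dependency acquired by the knockouts from one LX-2 cells always had. I am confident the assay cannot justify dropping the ROS group, and moderately sure the kinases are the cheapest loss.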